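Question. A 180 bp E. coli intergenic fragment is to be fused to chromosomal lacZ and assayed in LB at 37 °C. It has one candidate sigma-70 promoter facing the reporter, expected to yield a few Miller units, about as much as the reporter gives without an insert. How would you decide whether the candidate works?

Model answer. The signal is no larger than the background, so the verdict depends on what stands for zero. A comparator with output of its own cancels part of the effect being sought. Thus injected vancomycin, meant to spare a rat's gut bacteria, shifts their metabolites much as oral dosing does, possibly by entering bile, and subtracting it can understate the microbial effect.

Here the tempting comparator is the empty reporter. Insertion may lower its background, perhaps by blocking read-through, so a working promoter could merely make up the loss and be declared absent. A tie is therefore unresolved.

The proper baseline is the same fragment with its −10 element disabled. Change the −11 adenine to thymine, preserving length and junctions, and assay intact, mutant and empty strains together. Call the candidate active if the mutation reproducibly lowers expression.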